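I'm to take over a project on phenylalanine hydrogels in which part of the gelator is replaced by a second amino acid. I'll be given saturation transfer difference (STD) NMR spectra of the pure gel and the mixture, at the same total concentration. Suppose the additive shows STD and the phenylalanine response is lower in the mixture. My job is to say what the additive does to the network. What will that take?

My instinct is to say that the additive pushes phenylalanine off the fibres. But in these gels, gelator STD drops whether the material gets stiffer, gets softer or stays the same. The additive could be joining the network.

Above all, I need an additive-free gel at the mixture's phenylalanine concentration, since the pure gel I'm inheriting contains more. In that control and the mixture, I'll measure dissolved phenylalanine against a coaxial standard. I'll also fit each build-up to STD(t) = STDmax[1 − exp(−kt)] and compare initial slopes, STDmax × k.

If the slopes agree within about 10%, I'll put the original drop down to dilution or noise. If the mixture's slope is lower and more phenylalanine is dissolved, I'll test for softening. If it is lower without more dissolved, net displacement is unlikely.

To locate the additive, I'll run carbon-13 cross-polarisation magic angle spinning on wet gel. Broad additive peaks, with STD comparable to the gelator's, support incorporation. I'll use powder diffraction to look for separate crystals and take stiffness from rheology. The control gel goes on the bench first.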